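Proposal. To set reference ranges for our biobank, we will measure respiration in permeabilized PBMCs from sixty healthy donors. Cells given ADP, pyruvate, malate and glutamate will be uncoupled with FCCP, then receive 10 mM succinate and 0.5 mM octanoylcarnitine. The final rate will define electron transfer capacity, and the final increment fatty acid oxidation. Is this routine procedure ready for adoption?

Review. Both definitions rely on the last addition acting purely as fuel. If it also inhibits, the total understates what the system can do, and the increment no longer measures use of that fuel.

The last addition here, 0.5 mM octanoylcarnitine, can diminish uncoupled flux in PBMCs, an effect that is sparsely documented and has no established explanation. The capacity range could be set too low, while healthy donors receive negative values for fatty acid oxidation.

Please divide each sample before adopting this. Determine capacity in one portion with octanoylcarnitine omitted, readjusting FCCP after succinate. Keep the other coupled, and record its rate with ADP and 0.1 mM malate. Add octanoylcarnitine, then cytochrome c, and record again. Build the fatty acid oxidation range from the difference between those two readings.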